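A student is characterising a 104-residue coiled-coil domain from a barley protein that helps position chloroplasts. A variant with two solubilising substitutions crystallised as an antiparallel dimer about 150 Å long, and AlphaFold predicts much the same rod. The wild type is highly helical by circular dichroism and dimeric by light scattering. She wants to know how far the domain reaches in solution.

Measure the dissolved dimer's length and thickness before assigning it a reach.

**Question 1. Why are her three results insufficient?**

Two straight helices weigh the same as two hairpins bundled into a particle half as long. These packings can be close in energy, so crystallisation and AlphaFold may both choose one that does not dominate in solution.

**Question 2. How should she obtain the dimensions?**

She should measure the masses of wild type and variant over a tenfold concentration range, since substitutions can alter assembly. She should then collect size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) data where one species dominates.

The maximum dimension of the distance distribution, P(r), gives the length. At 1.5 Å per residue, a continuous helix would span about 155 Å. Comparison with the crystal must allow for unresolved residues.

The cross-sectional radius, Rc, comes from fitting ln[qI(q)] = constant − q²Rc²/2 over the linear region with qRc below about 1.3. Here I is intensity and q = 4π sin(θ)/λ. Two helices give roughly 8–9 Å and four give 10–14 Å, although these guides fail for mixtures and globular proteins.

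**Question 3. What if the dimer proves half as long and four helices thick?**

She should build a hairpin model. If an extended antiparallel tetramer structure exists, she can halve it centrally and connect neighbouring helix ends with short loops, preserving the hydrophobic core. She should fit complete models of all candidates to the whole curve, seeking χ² around 1–2, patternless residuals and matching mass and dimensions. Replicated molecular dynamics then tests whether her model holds together better than controls shifted in register by one to eight residues.

The result remains a model, and settling register or orientation takes crosslinking or mutagenesis. Evidence for this kind of misleading agreement is thin, so she should assume neither shape beforehand.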